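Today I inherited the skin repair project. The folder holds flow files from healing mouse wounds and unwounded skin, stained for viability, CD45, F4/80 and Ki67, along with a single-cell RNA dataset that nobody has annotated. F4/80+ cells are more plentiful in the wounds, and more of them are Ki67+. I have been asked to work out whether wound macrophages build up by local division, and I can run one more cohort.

The usual move would be to label Ki67 in the F4/80 gate as macrophage proliferation, but that gate can also hold monocyte-derived dendritic cells. One population could be accumulating while another cycles. That seems to happen in cold brown fat, although the evidence is transcripts from one depot at one time. I have to test skin afresh.

Isotypes will not help me, since the F4/80 binding would be real. Monocyte tracing alone would label both candidates. I need identity before origin.

First, and most importantly, I will rebuild the panel. I will remove eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and look for CD11c+MHCII+ dendritic cells in what remains, adding CD11b and CD209a for the monocyte-derived ones. I cannot rely on MHCII alone because macrophages can express it. Skin also has F4/80+ Langerhans cells, which I will gate separately.

Second, I will annotate the RNA data and see where Adgre1, the F4/80 gene, overlaps Mki67, Top2a and Birc5. My starting markers are Cd209a and Itgam for monocyte-derived dendritic cells, high Irf8 for type 1 dendritic cells, Folr2 and Mrc1 for resident macrophages, and Trem2 and Gpnmb for lipid-handling macrophages.

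Third, I will measure each subset's count per standard biopsy and its cycling fraction, p, in wounded and intact skin. With w as its share of the gate, the pooled fraction is P = Σ(w × p), and its share of cycling cells is w × p / P.

Fourth, I will back-gate the cycling events onto the identity markers and confirm with a two-hour EdU pulse on the day Ki67 was raised. I will claim macrophage proliferation only if labelling still rises with dendritic cells excluded.

Until then, my slides will say "F4/80+ myeloid cells" and leave the source of the macrophages open.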